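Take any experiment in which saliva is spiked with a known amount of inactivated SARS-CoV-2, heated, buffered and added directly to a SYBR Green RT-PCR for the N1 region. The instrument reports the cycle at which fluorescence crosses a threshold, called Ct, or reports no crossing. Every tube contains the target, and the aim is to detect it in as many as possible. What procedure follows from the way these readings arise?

Start with what a Ct requires. Template must reach the well, be copied and produce readable fluorescence. If each cycle multiplies the product by (1 + E), where E is the efficiency, then N starting cDNA copies reach a threshold amount T at Ct = log(T/N) / log(1 + E). A late Ct can therefore reflect either fewer usable copies or poorer copying. If the crossing falls beyond the last cycle, the sample reads negative.

Next, consider what the pipette delivers. Mixing to obtain a representative aliquot makes sense for purified RNA. Crude saliva, however, contains sediment, and a representative aliquot includes it. Mixing these spiked samples just before transfer raises Ct, barely in some salivas and to the point of lost detection in others. The likely explanation is that particles inhibit the reaction, though they could instead upset the transfer or the optical reading.

Each explanation leads to the same rule, which is to exclude the sediment. Heat 20–50 µL of saliva for 30 minutes at 95 °C. Mix with one volume of 2× TBE-Tween (Tris-borate-EDTA plus detergent), then allow at least five minutes of settling at room temperature. Add 5 µL from the top to 15 µL of master mix, letting the tube resettle first if it was disturbed.

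Results differ from one lab to another, so isolate the handling step in yours. Spike assorted individual negative salivas at about a million genome copies per mL, heat and buffer them, and halve each. Run freshly mixed and settled halves in replicate on one plate. Repeatably delayed or missing Cts in any mixed halves show an effect.

Does this guarantee detection? No. Settling markedly improves it in this system, but roughly a tenth of spiked salivas still fail, for unknown reasons and despite RNase P amplification. Extracting RNA from those is worth trying, without assurance of rescue. Use the supernatant every time, and never take a blank well as proof that virus is absent.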